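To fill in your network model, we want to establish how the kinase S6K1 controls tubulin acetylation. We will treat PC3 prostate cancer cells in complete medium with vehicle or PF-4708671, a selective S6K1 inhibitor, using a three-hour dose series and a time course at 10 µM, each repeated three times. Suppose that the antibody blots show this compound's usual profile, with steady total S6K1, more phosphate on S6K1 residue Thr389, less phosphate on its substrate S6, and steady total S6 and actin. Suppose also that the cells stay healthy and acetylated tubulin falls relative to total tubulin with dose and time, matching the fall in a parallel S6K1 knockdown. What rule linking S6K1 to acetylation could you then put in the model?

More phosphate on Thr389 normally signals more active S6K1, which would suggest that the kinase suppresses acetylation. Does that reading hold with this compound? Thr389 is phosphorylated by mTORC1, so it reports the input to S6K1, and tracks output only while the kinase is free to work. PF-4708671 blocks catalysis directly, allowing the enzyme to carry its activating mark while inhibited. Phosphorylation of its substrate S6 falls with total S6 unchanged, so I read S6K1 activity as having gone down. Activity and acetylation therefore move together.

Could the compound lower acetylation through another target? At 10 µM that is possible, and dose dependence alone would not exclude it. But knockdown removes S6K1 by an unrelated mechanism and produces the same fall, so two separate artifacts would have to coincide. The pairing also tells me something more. Whatever supports acetylation is probably something that both treatments take away. Catalytic activity is one candidate, but is it the only one? I have treated the Thr389 band merely as a misleading activity marker, yet it also records a physical change in the protein. If that band rises while total S6K1 stays constant, fewer molecules remain unphosphorylated at the site. Depleting the protein would also leave fewer of them.

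Phosphorylation commonly alters where a protein sits and what it binds. The inhibitor could therefore remove a noncatalytic function of unphosphorylated S6K1 and match the knockdown for that reason. Falling S6 phosphorylation would accompany the effect without explaining it. Nothing measured here separates that possibility from a true need for catalysis.

The rule I can reasonably trust is that S6K1 supports tubulin acetylation in these cells under these conditions. I would leave it unconnected to the activity node until knockdown cells have been tested for rescue with wild-type, kinase-dead and Thr389 variants at comparable expression. Rescue by kinase-dead protein would argue that catalysis is dispensable.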